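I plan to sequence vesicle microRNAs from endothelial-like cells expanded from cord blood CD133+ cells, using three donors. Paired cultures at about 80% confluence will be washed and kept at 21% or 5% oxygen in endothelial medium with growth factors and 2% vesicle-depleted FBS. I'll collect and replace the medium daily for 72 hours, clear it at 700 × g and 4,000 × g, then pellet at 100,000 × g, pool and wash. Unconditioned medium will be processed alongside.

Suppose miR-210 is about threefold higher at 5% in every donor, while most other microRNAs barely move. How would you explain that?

Lower oxygen slows the hydroxylation and destruction of HIF-α, and miR-210 is a direct HIF target. Vesicle microRNA content broadly reflects that of the producing cells. Residual serum RNA can also pellet at 100,000 × g, but both conditions share the same medium and your unconditioned control measures that background, so it is an unlikely source of a selective rise in every donor.

The best explanation is therefore that 5% oxygen, although mild, increases HIF activity relative to 21%, so the cells make more miR-210 and release more in the vesicle fraction. No special sorting mechanism is needed. Measuring cellular miR-210 by qPCR would show whether it rises in parallel.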